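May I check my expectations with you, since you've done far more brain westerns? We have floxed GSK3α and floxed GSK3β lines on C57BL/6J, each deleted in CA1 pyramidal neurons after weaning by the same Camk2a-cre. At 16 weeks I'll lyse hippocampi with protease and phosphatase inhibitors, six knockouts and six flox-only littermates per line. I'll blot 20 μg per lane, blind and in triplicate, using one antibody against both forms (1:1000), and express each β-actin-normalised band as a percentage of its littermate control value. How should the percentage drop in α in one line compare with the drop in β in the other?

Let's write each drop as the fraction of targeted neurons that lose the protein, multiplied by the share of that isoform those neurons normally contribute to the hippocampus. Now suppose we reach a wrong conclusion, that one line deletes poorly, despite even actin bands and consistent littermates. Where could that have happened?

Working backwards, we reach the antibody, which may bind α and β unequally. But we divide α by control α and β by control β, so affinity cancels as long as the bands, including actin, are within the linear range. A short lysate dilution series would establish that.

Before that comes homogenisation, the step our controls really can't see. We mix the targeted neurons with dentate gyrus, CA3, interneurons, glia and incoming axons, which retain protein wherever Cre is inactive. If targeted cells supply, for illustration, 30% of an isoform, perfect deletion leaves a band at 70%. For one drop to be twice the other, those cells would need twice the share of one isoform. Both kinases are broadly expressed and abundant in hippocampal neurons, so a modest difference is more likely than one that large.

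Further back, the two floxed alleles might recombine at different rates, or their proteins might clear differently. That could matter shortly after Cre turns on, but by 16 weeks we have allowed roughly two to three months, ample for both to approach their plateau.

We should therefore expect similar, partial percentage drops in α and β. My rough estimate is 20–40% each, depending on how far Cre activity extends beyond CA1, with the other isoform largely unchanged. A substantial remaining band is expected, and a small difference between lines would not establish unequal deletion. Staining sections would answer that at the cellular level.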